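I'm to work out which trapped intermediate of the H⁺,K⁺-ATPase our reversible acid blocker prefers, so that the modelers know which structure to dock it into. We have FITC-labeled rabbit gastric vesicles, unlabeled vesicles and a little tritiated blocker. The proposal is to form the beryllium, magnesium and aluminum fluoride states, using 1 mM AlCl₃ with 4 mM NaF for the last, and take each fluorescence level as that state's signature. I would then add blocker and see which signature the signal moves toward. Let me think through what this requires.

The whole inference depends on each signature representing a conformation, and I can't trust the aluminum one. That mixture takes a large bite out of the fluorescence of the labeled gastric pump. My own suspicion is that it reacts with the dye. If I used that low level as a landmark, any strong dimming by our blocker would look like a preference for the aluminum fluoride state, and the modelers could end up with the wrong structure. An inhibition check wouldn't save me, since FITC leaves sensitivity to all three analogs nearly intact.

So the ranking should come from the tritiated compound. Radiolabeled antagonist binding gives usable results with this very aluminum mixture.

I'll prepare unlabeled vesicles in four conditions at the same pH and temperature. True E2P needs 5 mM MgCl₂ and 5 mM phosphate. Beryllium fluoride needs 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂. Magnesium fluoride needs 5 mM MgCl₂ and 10 mM NaF. The aluminum recipe stays as proposed.

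For each, I'll titrate the tritiated blocker, let it equilibrate, separate bound from free, and subtract the binding that remains with excess cold blocker. Fitting bound = Bmax × free/(Kd + free) will give me affinities to compare. These describe the enzyme with blocker on it, so I won't present them as a picture of the drug-free intermediates.

Fluorescence can provide support for three of the conditions. Before adding drug, I should see E2P and beryllium fluoride go up by about 8% and magnesium fluoride go down by about as much. I'll then add blocker to each, alongside vehicle and a check for the compound's own optical effects.

I'll rank all four states by binding, send that ranking to the modelers, and cancel the aluminum cuvette.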